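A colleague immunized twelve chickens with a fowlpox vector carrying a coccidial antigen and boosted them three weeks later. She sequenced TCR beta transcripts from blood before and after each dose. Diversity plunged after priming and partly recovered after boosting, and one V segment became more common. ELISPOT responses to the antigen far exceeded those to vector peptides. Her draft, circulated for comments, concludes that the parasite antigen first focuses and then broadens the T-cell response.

The draft assigns to one antigen changes that the rest of the inoculum could have caused. An empty vector can produce a comparable plunge despite a lopsided ELISPOT. Spots represent cells making one cytokine against the chosen stimuli, while sequencing also picks up any clones expanding against other viral proteins or residues from production.

For now, the conclusion should read: "Repertoire diversity changed following vaccination, but the contributions of the insert and the vector preparation cannot be distinguished." The ELISPOT stands separately as evidence of antigen recognition.

The essential repair is to repeat the experiment with birds given empty fowlpox vector, prepared identically and delivered at the same dose, by the same route, on the same days. She should sequence both groups around every injection and equalize depth by downsampling. Buffer-only birds would show what growth and handling contribute.

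Next, she should convert clonotype frequencies p into D = exp(−Σ p ln p) and test whether per-bird log10(D_after/D_before) differs between groups. Only that difference supports an insert effect, although matching declines would not imply vaccine failure.

Clone sizes may reveal more. She should split clonotypes at 0.01%, 0.1% and 1%, add up the frequencies in each class, and assess the largest class against bird-to-bird variation. Her V segment, along with any J bias or shared clonotype, becomes a candidate if it recurs only in vaccinated birds. Few sequences are likely to be shared. Stability of the clonotypes found in all baseline samples gives a rough check on bystander effects.

Candidates then need sequencing of peptide–MHC multimer-sorted cells, if suitable reagents exist. This also tests the claimed broadening, which may be absent among specific cells. Finally, restimulation with the whole vector preparation can expose overlooked immunity, as a supplement to the control birds.

Support for these expectations is narrow and comes from mice, so her controls must establish the magnitudes in chickens.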